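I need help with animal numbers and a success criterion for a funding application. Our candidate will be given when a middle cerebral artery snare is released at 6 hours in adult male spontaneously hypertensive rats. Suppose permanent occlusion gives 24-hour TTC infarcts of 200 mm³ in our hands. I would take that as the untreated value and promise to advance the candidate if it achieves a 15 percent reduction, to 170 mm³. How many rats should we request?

Change the baseline before counting rats. With release at 6 hours, expect untreated infarcts of about 1.5 times the permanent volume, or 300 mm³ on your assumption. The two are similar with release at 2 to 4 hours, but that does not carry forward. A true 15 percent benefit would leave 255 mm³, so your criterion would reject a working candidate and even suggest harm.

First, budget for a pilot, because other labs' results are mixed and you need your own baseline. Randomize rats to 6-hour release or permanent occlusion with sham release. For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (SD / difference)² + 1 animals. Start with an SD of 40 to 45 mm³. Taking 45 and a difference of 100 gives five per group before exclusions.

Second, use the same procedures throughout. Inspect the artery for reflow, equalize anesthesia and feeding, and test glucose before release. At 24 hours from occlusion onset, have a blinded assessor sum (contralateral area − surviving ipsilateral area) × slice thickness. Give swelling separately as the contralateral to ipsilateral ratio.

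Third, size the drug comparison. Fifteen percent of 300 is 45 mm³, so you need 16 × (45 / 45)² + 1 = 17 rats per group. If you anticipate excluding 15 percent, request 20 each for drug and reopened vehicle, plus a permanent reference group.

Fourth, recalculate from the pilot's mean and SD. If confirmed reflow produces no excess, abandon the 300 mm³ assumption, which may mean needing more rats. If there is an excess, fund an endpoint at 7 days or later before presenting it as extra tissue loss.

Write the success criterion as a 15 percent reduction relative to concurrent vehicle rats reopened at 6 hours, and provisionally request 20 rats for each of those two arms.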